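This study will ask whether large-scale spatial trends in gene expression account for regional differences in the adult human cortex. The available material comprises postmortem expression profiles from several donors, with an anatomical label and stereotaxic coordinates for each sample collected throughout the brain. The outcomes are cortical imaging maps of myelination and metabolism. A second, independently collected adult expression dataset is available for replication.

**Inclusion.** Gradients will be estimated from cortex, subcortex, brainstem and cerebellum together. Matching the samples to the cortical outcomes would seem natural, but it would leave comparatively uniform tissue. Differences between structures can identify brain-wide axes whose cortical portions explain the outcomes better. For the same reason, donor correction will span all structures, with no normalization by structure.

**Estimation.** We will fit partial least squares (PLS) relating centered expression X to standardized coordinates (|x|, y, z), thereby pooling hemispheres. Repeated tenfold cross-validation of coordinate prediction in 70% of samples will set the component count, which we expect to be about three. We will evaluate prediction in the remaining 30% and, separately, in withheld donors. After refitting to all samples, we will calculate scores T = XR from the rotation matrix R and inspect them for rostral-caudal, dorsal-ventral and medial-lateral organization.

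**Projection.** Restriction to cortex will first occur at this stage. Cortical scores will be interpolated to the surface with distance weights, using the smoothing that best predicts withheld scores. Scores and outcomes will be averaged in identical parcels.

**Primary model.** Each outcome will be fitted as b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Spin tests and a coordinates-only model will assess agreement arising from smoothness and location.

**Control.** The benefit of whole-brain fitting has limited support and could partly reflect having more samples. We will repeat the pipeline with cortex-only PLS and bootstrap the difference in R². We will also subsample the whole-brain data to match the cortical sample count.

**Replication.** We will refit on shared genes, apply that model to the second dataset and correlate regional scores. We anticipate that the third gradient will be the least stable.

**Scope.** We will neither extend conclusions to prenatal tissue nor treat the gradients as proof of a developmental mechanism.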